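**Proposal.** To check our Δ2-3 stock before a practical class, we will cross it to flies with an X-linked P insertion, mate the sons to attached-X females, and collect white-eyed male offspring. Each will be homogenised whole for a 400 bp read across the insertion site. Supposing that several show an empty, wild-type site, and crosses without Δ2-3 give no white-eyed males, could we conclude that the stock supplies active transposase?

**Review.** This uses a narrow read to assess a chromosome after breakage, and repair probably can leave changes outside such a window. P excisions that look perfect locally can carry tiny indels 1–2 kb away. That matters when someone declares the gene intact, uses the line as a control or attributes its phenotype to another locus.

You are asking only whether the element left, and no fly will found a line. Some may well carry distant indels, but their elements were excised all the same. Empty sites that depend on Δ2-3 would demonstrate activity, so go ahead with the 400 bp read as proposed.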